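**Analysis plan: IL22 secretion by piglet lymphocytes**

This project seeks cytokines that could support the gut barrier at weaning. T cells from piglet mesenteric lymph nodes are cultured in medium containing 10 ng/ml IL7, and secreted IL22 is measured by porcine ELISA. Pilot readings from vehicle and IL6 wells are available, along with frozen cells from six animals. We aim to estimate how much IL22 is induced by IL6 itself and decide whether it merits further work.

A quick subtraction of the pilot's vehicle readings could make a weak inducer look strong. All pilot wells contained IL7, which can enhance the response to IL6 while producing little IL22 alone. Any joint effect would therefore be assigned to IL6. The evidence for this is confined to a mouse lymphoma line, so we will establish whether it occurs in pigs, and how large it is.

1. **Preparation.** We will wash the cultured cells thoroughly and use IL7-free medium for resuspension and all dilutions.

2. **Layout.** Each animal's cells will receive 0, 1, 10 or 50 ng/ml IL6, with either no IL7 or 10 ng/ml. Low doses are included because a saturated response can mask enhancement. Both arms will have a PMA and ionomycin positive control, giving 40 wells in quadruplicate. The arm without IL7 is essential, so a poor yield will mean fewer IL6 doses.

3. **Measurement.** We will record IL22 and viable cell number for every well at 24 hours. Enhancement may emerge later, so a negative finding will be checked at 48 hours if the cells remain healthy.

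4. **Estimation.** For each animal and dose, well means will give A = IL6 alone − vehicle and B = IL6 with IL7 − IL7 alone. A is the primary outcome, and B − A is the interaction. Confidence intervals will use animals as replicates. A reproducibly positive interaction will be read as more than additive.

5. **Cell health.** Losing cells after withdrawal could create a false interaction. We will repeat the calculations using IL22 per viable cell and require a preserved positive control response without IL7.

6. **Fallback.** If those cultures decline, we will shorten the incubation or find the minimum IL7 that maintains viability. Estimates obtained with that minimum will be described as conditional on IL7.

7. **Reporting.** We will present A, B and their difference, noting that washing may leave earlier priming intact. Any claim that IL6 acts alone will rest on A.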